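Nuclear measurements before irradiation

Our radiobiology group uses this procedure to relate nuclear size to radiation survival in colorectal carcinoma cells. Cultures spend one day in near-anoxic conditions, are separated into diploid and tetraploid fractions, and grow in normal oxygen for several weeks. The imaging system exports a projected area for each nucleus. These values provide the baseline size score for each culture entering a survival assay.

1. Collect both ploidies from never-hypoxic cultures as well. Exposed diploids may later develop nuclei as large as their tetraploid siblings', making them a misleading baseline.
2. Gate with a cell cycle reporter, check purity, and replicate the sort. DNA staining confuses diploid G2/M with tetraploid G1, and stray tetraploids can take over.
3. Image every fraction and the parental line after sorting, every third passage, and on irradiation day. Normal early nuclei do not guarantee normal descendants.
4. Score nuclei as log2(area / median of same-passage unexposed diploids). This step matters most, because an enlarged denominator cancels real enlargement. Untreated parental cells are the backup.
5. Bin all groups together, and record median ratios and the share beyond the reference's 95th percentile, so that shifts in both exposed fractions are visible.
6. Inspect each time course, including the reference's, to establish what changed. Delayed enlargement has support from only one sarcoma line and may not occur here.
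7. Count chromosomes or run DNA cytometry before irradiating, since similar areas do not establish equal ploidy.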